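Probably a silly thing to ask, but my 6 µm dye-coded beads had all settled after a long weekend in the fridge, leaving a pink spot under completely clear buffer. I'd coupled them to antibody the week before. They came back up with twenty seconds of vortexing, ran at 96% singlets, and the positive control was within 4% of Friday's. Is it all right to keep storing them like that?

Yes, carry on storing them that way. Beads of 6 µm are expected to settle over a weekend, and yours came back as 96% singlets with an essentially unchanged control. The clear buffer over a pink spot is just what you'd hope to see, with the colour staying in the beads.

Keep the tube upright, dark and away from the back of the fridge where it might freeze. Give it the same twenty seconds of vortexing just before you pipette, so that each aliquot contains the same number of beads.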